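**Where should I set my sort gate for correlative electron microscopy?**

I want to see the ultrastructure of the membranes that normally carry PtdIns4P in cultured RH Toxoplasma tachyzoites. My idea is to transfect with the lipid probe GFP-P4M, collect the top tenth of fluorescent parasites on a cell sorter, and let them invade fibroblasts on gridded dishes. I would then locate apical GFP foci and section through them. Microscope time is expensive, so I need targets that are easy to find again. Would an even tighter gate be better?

**Best answer**

A tighter gate would enrich for the cells you should avoid. High P4M levels in cultured RH tachyzoites often bring an apical focus into being. It is a clump of undersized vesicles containing the cargo of dense granules, which are secretory organelles. Your sections would show real vesicles exactly where the fluorescence was, and you would still be describing something the probe made.

Choose the gate from a cargo stain.

1. Plate some unsorted parasites, fix them 24 hours after transfection, and label the granule protein GRA3.
2. Find about 50 parasite vacuoles in each of three classes: strongly green, weakly green and untransfected.
3. Count clumps using only the GRA3 image. The untransfected class gives your baseline, usually a percent or two.
4. If the frequency is flat across classes, retain P4M and compare the focus with the Golgi marker TgSORTLR. If it increases with GFP, regard the focus as induced and collect weakly fluorescent parasites instead.
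5. Replate that fraction and stain it again, accepting the gate only if its cargo looks like that of probe-free parasites.

If those cells are too faint to relocate, use the lower-affinity probe GOLPH3, gate out its rare extremely bright cells, and verify it in the same way. Your targets will then be the Golgi and small apical vesicles.

**Comment:** Why would a probe do that? And would a different explanation change which cells I collect?

**Reply:** It has to bind the lipid, because the effect needs an intact PtdIns4P-binding site. The likeliest explanation is that it keeps PtdIns4P away from the parasite's own proteins, so granules stall while maturing. It could instead be bending membranes or tying them together, and that question is still open. Either way, less probe or weaker binding avoids the problem, so your choice is the same. Section only the fraction with normal GRA3 staining.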